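Fly larvae carrying a disabled nerve toxin can be less drawn to a pheromone than normal larvae, possibly through indirect toxicity. Used as the baseline for larvae silenced by the working toxin, they understate the total deficit.

Geochemists estimate weathering products by subtracting what can be extracted from unweathered crushed rock. That rock can yield more than the weathered sample, probably because crushing exposes reactive surfaces, so the answer turns negative. Neither baseline is a true zero.

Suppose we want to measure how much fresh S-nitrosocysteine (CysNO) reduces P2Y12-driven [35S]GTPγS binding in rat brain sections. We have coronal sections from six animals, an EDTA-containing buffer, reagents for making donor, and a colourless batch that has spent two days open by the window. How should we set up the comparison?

The tempting reference is a version of the treatment that has lost its known activity. It may have others, which get subtracted from the answer.

Like the disabled toxin, the faded batch depresses the readout, and like the crushed rock, it can flip the sign. CysNO aged this way nearly abolishes receptor-stimulated binding, probably through breakdown products, so an inhibitor could pass for an enhancer. Fresh donor is selective, and actually strengthens muscarinic responses.

Compare 0.5–1 mM freshly made donor with untreated and pH-matched vehicle sections, subtracting each group's own basal binding. Include the faded batch only as another treatment. Then test specificity with fresh S-nitrosoglutathione, and with 1 mM reduced glutathione during labelling, which should remove the fresh donors' effects.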